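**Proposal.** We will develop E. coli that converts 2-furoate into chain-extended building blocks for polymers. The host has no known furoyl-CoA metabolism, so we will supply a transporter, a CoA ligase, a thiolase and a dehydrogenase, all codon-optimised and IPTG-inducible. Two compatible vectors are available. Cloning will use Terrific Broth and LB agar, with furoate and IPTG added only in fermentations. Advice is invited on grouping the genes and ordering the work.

**Review.** The paragraph implies that any grouping is safe while the system is unfed and uninduced. But an off state is usually just a low one, and a vulnerable process can register the difference. Deuterium imaging offers an example: lights turned off at the wall can still contaminate its weak radio signal, probably through electronics that remain powered.

Here, basal expression could meet trace acids from yeast extract. A plasmid carrying only transporter and ligase might then sequester the cell's scarce CoA in an unusable thioester, stalling the project at its seemingly simplest step. That is the probable explanation for such failures with benzoate. Furoate is untested, and I don't know whether these media contain substrates for your ligase.

I would nevertheless group all four genes on one plasmid. With benzoate, a downstream consumer can make the larger construct clonable, and it apparently needn't be fast. Confirm that your thiolase and dehydrogenase can process furoyl-CoA with the host's cosubstrates, giving free CoA or a labile thioester. Install them before or together with the other two. Attempt the bare pair once alongside, where poorer recovery would support my concern, and assay uptake and activation in the clones you keep.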